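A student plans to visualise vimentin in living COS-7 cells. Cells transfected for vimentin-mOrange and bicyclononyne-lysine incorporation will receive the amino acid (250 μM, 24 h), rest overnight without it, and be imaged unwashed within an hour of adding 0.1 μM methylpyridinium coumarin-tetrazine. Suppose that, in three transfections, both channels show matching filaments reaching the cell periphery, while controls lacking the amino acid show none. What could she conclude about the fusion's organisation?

My first question is whether these cells are healthy enough for their vimentin to be representative. A lipophilic cation can accumulate in mitochondria, and a tetrazine is reactive, so injury is conceivable. To mislead her, though, it would have to remodel the network within an hour at only 0.1 μM, a dose comparable to those routinely used for cationic live-cell stains. Tetrazines also react far faster with bicyclononyne than with ordinary cell constituents. And I would expect substantial injury to cause rounding, retraction or perinuclear collapse of vimentin, whereas she sees filaments reaching the periphery. Toxicity is an unlikely explanation.

Next I wonder whether the two channels are independent. mOrange absorbs some blue light and emits into the orange-red, so it could leak into the coumarin channel. If the amber codon lies upstream of mOrange, omitting the amino acid removes both signals, and that control cannot exclude the leak. Imaging the same cells before and after adding dye would settle it. This matters for claiming efficient click labelling, but hardly at all for organisation, because leaked mOrange light still comes from the fusion. The blank controls also argue against the dye simply staining native filaments.

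Finally, I consider that COS-7 cells have their own vimentin, with which the fusion probably co-assembles. That limits any claim that it can form filaments alone, but it does not alter where the protein is.

I think she can conclude that the fusion is incorporated into an extended filament network reaching the periphery of living COS-7 cells, as expected for vimentin, with no gross collapse or aggregation under these labelling conditions.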